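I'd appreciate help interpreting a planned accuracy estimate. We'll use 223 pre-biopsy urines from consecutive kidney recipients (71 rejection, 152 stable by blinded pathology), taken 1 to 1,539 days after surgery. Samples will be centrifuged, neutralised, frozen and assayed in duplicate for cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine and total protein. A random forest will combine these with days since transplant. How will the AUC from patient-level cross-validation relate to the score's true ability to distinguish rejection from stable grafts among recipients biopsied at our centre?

Let's follow a DNA fragment from the graft. It leaves an injured cell, enters the urine and waits in the bladder among nucleases. Because we collect before biopsy, needle injury cannot have released it. It keeps degrading on the bench, then spinning removes cells that could add more DNA, and freezing largely stops the losses. CXCL10 faces similar waits among proteases. Variable delays could weaken both signals, but that weakening would appear in our held-out predictions too. To inflate the AUC, handling would have to differ systematically by diagnosis, which is unlikely with a common protocol applied before pathology is known.

Now let's suppose our fragment was released on day three. Surgery and reperfusion could have freed it without any rejection, so an early stable graft might score high, or an early rejection might be hard to pick out. How much does that matter? The surge lasts roughly a week or two, whereas our samples span more than four years, so it probably affects a minority, and the forest has days since transplant to help interpret it. More importantly, early biopsies belong to the population we are asking about. Any errors they cause lower both the true AUC and our estimate. They would create a mismatch only if their share differed substantially from our usual practice, which consecutive recruitment guards against.

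Finally, we ask whether the model has already seen that fragment's patient. Patient-level folds prevent this, provided any tuning and learned preprocessing stay within the training folds.

We should therefore expect the cross-validated AUC to be an approximately unbiased estimate of how well the score distinguishes rejection from stable grafts among recipients biopsied at our centre. It may be slightly pessimistic, because each fold trains on fewer patients than the final model. With 71 rejection and 152 stable samples, a rough 95% uncertainty is ±0.05 to 0.07 for an AUC around 0.8 to 0.9.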